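A low correction rate, fitted to a whole session of reaching movements, seems to show that someone barely adjusts after a miss. Yet the opening trials mostly record the person learning an unfamiliar task, and their large, one-sided errors drag the estimate down. Fitting only the settled trials reveals brisker correction. Any figure can mislead like this when it includes material in which the process of interest is weak or absent.

Consider a case from gene editing.

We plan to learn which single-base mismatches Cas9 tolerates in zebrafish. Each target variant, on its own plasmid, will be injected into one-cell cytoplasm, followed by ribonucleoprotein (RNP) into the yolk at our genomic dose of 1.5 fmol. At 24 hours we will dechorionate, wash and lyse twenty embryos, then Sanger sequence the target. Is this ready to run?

Not yet. The lysate corresponds to the whole session, and nuclear plasmid to the settled trials. Cytoplasmic plasmid, like the opening trials, probably lowers the estimate, since cutting and repair are thought to happen mainly in nuclei. A tolerated mismatch could therefore show no indels, making the guide seem more specific than it is. Washing leaves this internal plasmid untouched.

Unlike trials, which can be dropped afterwards, DNA molecules carry no record of where they were. Isolate nuclei before extracting DNA. Homogenise the washed embryos on ice, spin at 10,000 × g for 8 minutes, and remove the supernatant. Resuspend the pellet, underlay it with 1 M sucrose, spin at 5,000 × g for 8 minutes, and repeat this cushion before digesting. Plasmid targets also call for about twice the genomic dose, so give every variant 3 fmol of RNP.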